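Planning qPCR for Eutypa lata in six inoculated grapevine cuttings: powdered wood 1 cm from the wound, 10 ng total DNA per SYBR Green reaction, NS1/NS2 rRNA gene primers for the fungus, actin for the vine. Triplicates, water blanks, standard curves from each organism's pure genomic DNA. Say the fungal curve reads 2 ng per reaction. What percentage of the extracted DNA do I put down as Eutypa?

We start with powdered wood, which contains vine cells, some Eutypa and any other resident fungi. Extraction may recover these unequally, but since we want a percentage of the extracted DNA, what stays behind doesn't affect the answer. Our 10 ng enters the well as a mixture, probably dominated by vine.

Now we ask which molecules become product. NS1 and NS2 bind highly conserved parts of the small-subunit rRNA gene. Although often used on fungi, they amplify a broad range of eukaryotes, including plants. Grapevine carries many copies of that gene, and SYBR Green reports its product along with those from Eutypa and other fungi. The standard curve then converts all that fluorescence into apparent nanograms of Eutypa.

Could the host contribution be large enough to matter? With nearly 10 ng of vine DNA present, it would need to give only a fifth as much signal per nanogram as Eutypa DNA to explain the entire 2 ng. Given repeated rRNA genes and conserved primer sites, that is quite plausible, so an uninfected cutting could give a similar reading.

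Our controls would miss this. Water contains no vine DNA, and each pure standard tested with its own primers can give an excellent curve. Actin estimates how much vine is present, but doesn't identify the NS1/NS2 product. The plant and fungal products are also similar in length, so a single band would not reassure us.

The arithmetic gives 20%, but we shouldn't record that as Eutypa. The true share is probably much lower and cannot be recovered from this reading. We should run NS1/NS2 on the pure vine DNA to confirm the cross-reaction, then reassay the extracts with Eutypa-specific primers, such as a validated β-tubulin or ITS pair, checked against uninoculated wood. With standards diluted in vine DNA, that new mass divided by 10 ng, times 100, gives our percentage.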